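Can a protein be measured after digestion by an enzyme that attacks it? Collagen IV can. It stays prominent in mass spectra of collagenase-dissolved tissue membranes, probably because its end domains resist cutting. In general, the detectable part of something may be tougher than the whole.

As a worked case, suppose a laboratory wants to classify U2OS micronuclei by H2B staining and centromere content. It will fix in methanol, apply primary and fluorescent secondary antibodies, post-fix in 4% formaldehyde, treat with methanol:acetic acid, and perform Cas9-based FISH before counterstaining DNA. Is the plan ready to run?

One step exists solely to protect a signal whose fragility is assumed. Such protection may be unnecessary and carry its own cost. The acid is the counterpart of collagenase, and bound antibody of the resistant ends. Formaldehyde probably impedes Cas9, so micronuclei containing centromeres could be scored as lacking them.

Although methanol:acetic acid extracts histones from unstained cells, staining finished beforehand can persist without a crosslinker, sometimes at lower contrast. Reports are inconsistent, so pilot the plan without formaldehyde. Go from secondary antibody and washes to 1:1 methanol:acetic acid for 20 minutes at −20°C. After FISH, H2B should follow the DNA stain, including in micronuclei, as on a methanol-only control. Diffuse peripheral staining suggests extraction.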